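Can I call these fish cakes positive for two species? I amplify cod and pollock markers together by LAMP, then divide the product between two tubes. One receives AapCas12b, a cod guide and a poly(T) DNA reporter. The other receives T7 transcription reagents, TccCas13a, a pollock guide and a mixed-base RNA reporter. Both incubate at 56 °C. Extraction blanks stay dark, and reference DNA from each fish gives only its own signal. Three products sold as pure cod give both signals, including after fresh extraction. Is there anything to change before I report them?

Best answer: You can report that both cod and pollock DNA were detected, and you can keep your reagents.

A double positive from these enzymes deserves suspicion when they share a detection tube. Once its target activates it, AapCas12b can cut mixed-base RNA reporters as well as DNA reporters, so cod alone could produce both colors. Labs differ on whether they see this, which is why anyone combining the reactions should first run the Cas12b target alone and watch the RNA channel.

You, however, divide the product before adding the detection reagents. Your RNA reporter never meets AapCas12b, so that enzyme cannot be responsible for the pollock signal. Sharing the earlier amplification step does not change this.

Read each tube against its own no-target background, using your established threshold. The dark blanks argue against contamination, the reference DNAs show that the guides distinguish the two fish, and fresh extraction shows that the finding repeats. Report presence only, because brightness after LAMP does not tell you what fraction of a fish cake is pollock.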